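One needleful of saline can send a mouse to its water bottle, probably from stress. It drinks about as much sugar solution as before, but sugar's fraction of the total declines, and I'd have scored that as blunted reward.

I also read about ears given weeks of ultraviolet light on one surface. The unlit surface loses deep pigment, by an unknown route, making the lit one seem to gain more than it does. Both experiments disturb their own basis of comparison.

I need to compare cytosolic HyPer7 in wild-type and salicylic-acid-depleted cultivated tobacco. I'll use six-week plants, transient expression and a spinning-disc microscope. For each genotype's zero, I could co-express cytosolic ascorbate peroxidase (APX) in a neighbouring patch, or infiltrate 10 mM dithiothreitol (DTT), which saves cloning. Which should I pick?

Either zero is something the tissue does, so it may vary with the trait I'm studying, and I'd misread that variation as signal. It corresponds to the water bottle or the unlit surface, with genotype as the disturbance. Too high a zero would make the depleted line look falsely reduced. Unlike the mice, my leaves offer no established habituation remedy, so I need a sound reference.

I favour APX. DTT can oxidise HyPer7 in salicylic-acid-depleted *Nicotiana benthamiana*, probably via peroxide made under reductive stress, and I suspect its relative may do likewise. In each genotype I'll test DTT against mock at three minutes, and APX against an enzyme-free patch, keeping whichever reproducibly lowers the ratio most. I won't combine them, as DTT can raise the ratio in APX tissue. If neither works and peroxide maxima agree, I'll report a wild-type-referenced scale.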